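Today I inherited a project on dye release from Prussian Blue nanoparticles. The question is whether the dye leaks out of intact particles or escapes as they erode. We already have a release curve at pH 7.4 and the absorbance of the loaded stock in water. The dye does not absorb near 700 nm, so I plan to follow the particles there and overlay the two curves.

Most people would first divide by the water absorbance. That would create an apparent burst of erosion, which I might blame for any early release. Yet pH 7.4 alone blue-shifts the band and lowers it by perhaps a fifth in seconds, reversibly and without destroying anything.

I will instead read each sample within a minute of mixing into buffer, which also captures our own formulation's step. With buffer blanks and constant wavelength, temperature and pH, percent eroded is 100 × [1 − A(buffer, t) / A(buffer, 0)]. That is the curve to overlay.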